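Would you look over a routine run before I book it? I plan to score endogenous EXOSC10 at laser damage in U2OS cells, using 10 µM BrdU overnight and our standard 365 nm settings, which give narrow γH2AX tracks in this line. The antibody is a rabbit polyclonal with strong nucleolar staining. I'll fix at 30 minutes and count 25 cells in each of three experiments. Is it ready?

Laser dose is the usual concern, but narrow γH2AX tracks show that your settings give suitably local damage.

The detail I'd pause over is how unevenly the target is distributed before you begin. When one structure holds most of a protein, you set the exposure for that structure and lose fainter features. It probably also ties up molecules that would otherwise respond. Counting more cells doesn't help, because the error always runs towards too few positives.

In HeLa cells, nucleolar EXOSC10 is so dominant that true stripes can be scored as empty. I can only suspect the same in U2OS, but your staining pattern fits, and you might report a common response as rare.

I would add a pilot in which you move EXOSC10 out of the nucleoli first. The HeLa recipe is 40 nM actinomycin D for one hour before irradiation. Try that and a few neighbouring concentrations on unirradiated U2OS cells, and pick the lowest that transfers signal to the nucleoplasm. You want to inhibit RNA polymerase I while leaving polymerase II working, since blocking the latter impairs recruitment. At a suitable dose, ethynyl uridine should still label the nucleoplasm. Look also for γH2AX caused by the drug itself.

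Then irradiate treated and untreated dishes side by side. If the treated stripes are clearer, use that pretreatment in all three experiments.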